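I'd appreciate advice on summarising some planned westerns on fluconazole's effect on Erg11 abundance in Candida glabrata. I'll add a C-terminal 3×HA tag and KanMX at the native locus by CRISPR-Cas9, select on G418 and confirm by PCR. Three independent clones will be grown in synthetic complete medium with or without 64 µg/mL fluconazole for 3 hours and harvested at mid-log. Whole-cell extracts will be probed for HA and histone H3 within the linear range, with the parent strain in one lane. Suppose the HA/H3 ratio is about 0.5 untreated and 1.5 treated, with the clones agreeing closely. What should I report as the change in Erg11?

C-terminal tagging with a KanMX cassette was developed in Saccharomyces cerevisiae. It relies on the protein tolerating an extension and on its regulation surviving replacement of the native downstream sequence. Candida glabrata is a close, haploid relative, so the tagged allele supplies all of the cell's Erg11. The protein's membrane anchor is at the N terminus, and its C terminus faces the cytosol, where a small tag is unlikely to disturb targeting.

The tag or altered 3′ untranslated region could still shift basal abundance or activity, and agreement among clones would not reveal this because they share the construct. However, a constant effect on abundance cancels in the treated-to-untreated ratio. To distort that ratio substantially, the modification would have to change the response to fluconazole itself. That response is driven mainly by sterol-sensing Upc2A acting at the ERG11 promoter, which remains intact. A severely impaired enzyme could raise the baseline by depleting sterol, but nothing described suggests this, and comparing fluconazole susceptibility with the parent would be an easy check.

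Normalisation assumes that histone H3 remains a steady reference. Fluconazole can slow growth, but H3 tracks DNA content, and it would have to fall by about two thirds relative to total protein to create the whole effect. That is implausible after three hours in cultures still at mid-log. Whole-cell extracts also avoid the selective losses of membrane fractionation, while the parent lane and linear detection cover band identity and saturation.

The appropriate report is an approximately threefold increase in Erg11-3×HA relative to H3, from 0.5 to 1.5, after three hours in 64 µg/mL fluconazole. The mean and spread of the three clones' individual fold changes should accompany it. This describes protein abundance and fits the expected feedback response to inhibition of ergosterol synthesis.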